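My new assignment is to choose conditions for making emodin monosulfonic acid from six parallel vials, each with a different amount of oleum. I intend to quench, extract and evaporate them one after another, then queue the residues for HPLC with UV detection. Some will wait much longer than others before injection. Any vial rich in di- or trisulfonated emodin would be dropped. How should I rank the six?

I must give each worked-up residue the same three-hour stir in acetonitrile/hexane at room temperature before ranking it. In crude from emodin and oleum, that removes the extra sulfonic acid groups and leaves one monosulfonic acid, with the standard preparation yielding about three quarters. The crude also changes just with time, so my queue could penalize a good vial for being injected early. I can't assume all six will convert equally, so I will take proton spectra with an internal standard before and after stirring, and rank by the final amount of target.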